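Protein that survives in frog egg extract might seem inherently stable. Yet the blood cell lysate used to make it can add phosphates, hastening its conversion to a protected form. The degradable share then reads low because the preparation did unrequested chemistry.

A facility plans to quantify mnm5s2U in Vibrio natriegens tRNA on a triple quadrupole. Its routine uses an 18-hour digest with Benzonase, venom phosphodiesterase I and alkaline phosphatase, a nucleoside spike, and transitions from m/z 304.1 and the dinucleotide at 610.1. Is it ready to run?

Enzymes again handle the target before measurement, and can shift molecules out of the category being counted.

- The lysate matches the digestion mixture.
- The degradable protein matches free mnm5s2U.
- The protected protein matches any unlisted product.

Suspect an underestimate, making the cells look poorly modified. Specifically, extensive digestion can release mnm5s2U as an unidentified product 154 Da heavier, which these transitions miss even when the dinucleotide is scarce and spike recovery good. Evidence is limited, so this system needs testing. Unlike the phosphates, the addition has no known reversal.

Before running, scan a pilot digest for m/z 458.1 ± 0.2 at all retention times. Verify candidates by base fragments and absence from an enzyme-only blank, then add a transition. Use ordinary calibration if both extra forms are negligible. Otherwise calibrate each, or report a lower bound.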